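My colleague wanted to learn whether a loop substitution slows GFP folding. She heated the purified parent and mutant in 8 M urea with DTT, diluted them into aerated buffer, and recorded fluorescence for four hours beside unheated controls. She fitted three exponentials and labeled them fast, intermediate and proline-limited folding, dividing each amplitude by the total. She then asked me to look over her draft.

A purified GFP sample can gain fluorescence through maturation as well as folding, even with no deliberate chromophore reduction. That contribution is typically a tenth to a fifth of recovery, at around 0.02 min⁻¹. If it explains her last phase, her proline-limited rate is roughly eight times too low, and both real folding fractions are understated by 10–20% of their values.

Her fit can stay, but its labels need a control. She should repeat the denaturation of both proteins with 5 mM dithionite, dilute into aerated buffer lacking it, and fit F = A[1 − exp(−kmat·t)] over about five half-times. Each needs its own measurement because the substitution could alter maturation.

Wherever her freely fitted k3 agrees with kmat, she should relabel that phase as maturation, treat k2 as the conventional proline-limited rate, and divide the first two amplitudes by A1 + A2 alone. Disagreement would call for examining aggregation or trapped intermediates. Since a match only implies an immature population, I would also ask whether the phase disappears without oxygen.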